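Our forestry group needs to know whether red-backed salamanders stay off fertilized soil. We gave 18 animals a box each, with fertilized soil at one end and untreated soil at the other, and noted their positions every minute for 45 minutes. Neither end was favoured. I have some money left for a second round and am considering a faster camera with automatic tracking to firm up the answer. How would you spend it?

Buy an infrared time-lapse camera and photograph the boxes every 15 minutes for a full day. Faster filming would only describe the same 45 minutes, when salamanders may be motionless or still exploring. An even split then, however precise, is compatible with strong avoidance once they settle, so your first round leaves the question open.

Drop boundary positions, find each animal's percentage of photographs on fertilized soil, and run a Wilcoxon signed-rank test against 50%. The one-day guideline comes from toads, so plot cumulative occupancy and keep recording if it is still drifting.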